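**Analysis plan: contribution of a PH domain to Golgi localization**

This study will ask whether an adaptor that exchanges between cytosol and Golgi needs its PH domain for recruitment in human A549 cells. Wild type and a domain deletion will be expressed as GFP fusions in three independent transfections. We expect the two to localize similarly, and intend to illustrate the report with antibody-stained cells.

**Primary outcome.** Targeting will be measured in live confocal images as 100 × summed Golgi fluorescence / summed whole-cell fluorescence, after background subtraction. An independent marker and a single threshold rule will define the Golgi.

**Rationale.** Similar staining would not establish similar recruitment. In Triton-permeabilized HeLa cells, a GBF1 truncation can appear normal despite a major targeting defect. Sample preparation can also abolish true localization. Results are not uniform across laboratories, so we will check this adaptor directly.

**Comparison.** We will analyze 20–30 cells per construct at comparable, near-endogenous expression. Means from each transfection will be compared among deletion, wild type and free GFP.

**Fixed images.** All three constructs will also be measured after fixation and after permeabilization, with identical settings and a marker that tolerates both. Stained images will count as evidence only where shares remain stable and the antibody pattern agrees.

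**Decision.** A reproducibly reduced live share will mean that the domain is needed for normal targeting, however the stained cells look.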